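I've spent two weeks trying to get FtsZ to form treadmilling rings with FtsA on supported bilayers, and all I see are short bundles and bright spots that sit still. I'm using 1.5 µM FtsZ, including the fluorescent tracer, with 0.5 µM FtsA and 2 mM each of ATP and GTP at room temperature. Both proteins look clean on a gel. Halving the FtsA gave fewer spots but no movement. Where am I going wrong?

My best bet is partly aggregated or inactive FtsA. Your concentrations are in the usual working range, and getting fewer spots with less FtsA fits that explanation, although it could also just mean fewer membrane anchors. A clean gel says little about activity. Assuming these are the E. coli proteins, I'd consider these causes:

1. FtsA aggregates readily. Spin a fresh aliquot at 100,000 g for 20 minutes at 4 °C, remeasure the concentration, and use it immediately. If much of it pellets, make a new prep, ideally from a cleavable SUMO fusion, and freeze single-use aliquots.

2. The bilayer may have defects that pin proteins to the glass. A bleached patch of lipid dye a few microns across should recover within seconds to tens of seconds. If it doesn't, use freshly cleaned, plasma-treated glass and fresh small vesicles of roughly 2:1 DOPC:DOPG, and never let the surface dry.

3. FtsZ may be turning over too slowly. Your 4 mM total nucleotide binds a lot of magnesium, so try 50 mM Tris at pH 7.5, 150 mM KCl and 5 mM MgCl2, with fresh, neutralized nucleotides. Omit crowders and wash out any calcium used for vesicle fusion, since both stabilize bundles. Expect a few GTP hydrolyzed per FtsZ per minute.

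4. The tracer or illumination may be interfering. Reduce labeled FtsZ to about 10%, add an oxygen scavenger and Trolox, and image at low power every two to three seconds.

For the next session, check bilayer fluidity first, then add FtsZ with nucleotides but no FtsA. Stuck spots at this stage implicate the surface or FtsZ. If it stays clean, add the spun FtsA and allow 15 to 20 minutes. Bleach any stationary bundles, since recovery within tens of seconds shows that subunits are still exchanging.

If nothing moves, try membrane-targeted FtsZ-YFP-mts, which forms treadmilling rings without FtsA. Success with that would clear your bilayer and imaging and point back to the protein preps.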